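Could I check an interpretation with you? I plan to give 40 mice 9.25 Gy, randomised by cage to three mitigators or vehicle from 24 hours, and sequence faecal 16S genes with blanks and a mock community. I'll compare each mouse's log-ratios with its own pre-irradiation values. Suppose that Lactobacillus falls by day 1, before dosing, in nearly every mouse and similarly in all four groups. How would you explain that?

The timing narrows this down considerably. No mouse has been dosed by day 1, so neither the mitigators nor the vehicle can be responsible, and a similar fall in all four groups is what you would expect from something they all shared.

I would consider regression to the mean, since you are measuring change from a single baseline and Lactobacillus fluctuates considerably. However, that pulls unusually high mice down and unusually low mice up. To produce a fall in nearly every animal, almost all the baselines would have to be high by chance. You haven't selected mice for high values, and the pattern spans separately housed groups, so this is very unlikely.

Sequencing also measures relative abundance, so a log-ratio can fall because its denominator rises. A bloom in one or two taxa could do that if they were your reference, but it is much less plausible if the decline holds against several unrelated taxa. You would need quantitative PCR per gram of faeces to claim an absolute loss.

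The harder distinction is between radiation and the procedure around it. Transport, restraint and a different sampling hour can all shift Lactobacillus, and your vehicle mice are irradiated too. These could contribute, but 9.25 Gy, assuming whole-body exposure, is a much larger insult than brief handling. It causes crypt cell death within hours and disturbs feeding and gut motility within a day. Sampling at the same hour and adding a few sham-irradiated cages would separate the contributions.

I would read this as a real, early fall in relative Lactobacillus abundance, most likely caused by irradiation acting through the host's gut and food intake. Direct bacterial killing should be minor at this dose. The result says nothing yet about the mitigators, but it gives you comparable groups in which to judge recovery against vehicle from day 1 onwards.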